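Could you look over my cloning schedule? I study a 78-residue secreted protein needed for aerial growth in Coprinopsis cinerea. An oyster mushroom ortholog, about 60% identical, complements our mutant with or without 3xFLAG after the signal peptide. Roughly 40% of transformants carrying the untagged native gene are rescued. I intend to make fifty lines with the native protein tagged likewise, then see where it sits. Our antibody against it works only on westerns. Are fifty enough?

Put that effort into different constructs first. Your fusion may have no activity at all, in which case fifty lines will do no better than five. Complementation by the ortholog shows shared function, but the packing and processing that let it carry FLAG may differ in your protein. No identity cutoff is known to make the transfer safe.

Make your planned fusion, a single Strep version and a C-terminal version in parallel, and preserve the tagged oyster mushroom strain.

Size each pilot as ln(0.05)/ln(1 − p), rounded up. With your p of 0.4, six lines give a 95% chance of at least one rescuer, assuming unimpaired activity.

Measure aerial growth next to wild type, mutant and untagged complement. Drop any design whose lines secrete intact protein without rescue, however convincing the staining, because inactive protein can be targeted correctly.

If nothing native passes, image the tagged ortholog and publish it as a surrogate. Your antibody already suits the independent check: fractionate wild-type mycelium and blot for untagged protein, including compartment markers and a cytoplasmic control for rupture.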